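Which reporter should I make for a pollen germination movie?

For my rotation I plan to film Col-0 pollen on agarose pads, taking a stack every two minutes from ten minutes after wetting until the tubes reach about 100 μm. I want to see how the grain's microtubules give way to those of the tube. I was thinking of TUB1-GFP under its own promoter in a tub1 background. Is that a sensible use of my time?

Change the construct to LAT52::mCherry-MBD, the MAP4 microtubule-binding domain reporter. A medium-bright homozygous line shows filaments in hydrated grains and in tubes. Tagged tubulins, your design included, stay mostly diffuse in Arabidopsis grains in vitro, and mCherry-EB1 fusions don't solve that.

Labs don't all see the same thing, so inspect two or three lines at 10 to 30 minutes and again at 2 hours. Fifteen minutes in 1.5 μM oryzalin should erase the filaments, while DMSO should leave them. Make your movie with an MBD line that passes.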